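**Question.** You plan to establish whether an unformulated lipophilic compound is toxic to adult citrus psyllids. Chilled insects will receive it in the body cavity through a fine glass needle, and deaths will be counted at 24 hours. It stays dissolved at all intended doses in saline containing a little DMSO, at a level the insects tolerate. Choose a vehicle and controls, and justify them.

**Model answer.** An unformulated compound tested on whole animals raises the question of delivery, since anything held up at an outer barrier seems weaker than it is. In psyllid contact assays, a fully dissolved insecticide can appear inactive unless 0.01% Tween-80 is present, probably because surfactant helps it spread over and cross the wax.

For that to happen, the dose must begin outside the cuticle. Here the needle places it inside, so there is no waxy surface to wet or cross. The vehicle need only keep the compound dissolved and leave the insect unharmed, and both conditions are met.

I would use the saline and DMSO without surfactant, holding volume and DMSO constant across doses. Controls would be injected with vehicle alone, and I would correct for their mortality before fitting the curve.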